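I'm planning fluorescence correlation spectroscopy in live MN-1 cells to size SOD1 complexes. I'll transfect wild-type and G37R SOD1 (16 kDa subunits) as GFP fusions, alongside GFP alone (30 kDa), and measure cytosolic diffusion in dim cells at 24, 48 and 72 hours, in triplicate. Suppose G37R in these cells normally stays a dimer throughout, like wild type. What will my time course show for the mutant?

Because GFP outweighs an SOD1 subunit, it is worth asking whether the tag could create oligomers. GFP self-associates with a dissociation constant of roughly 100 μM, whereas dim cells suitable for FCS contain roughly 10–100 nM. That gives around 0.1% association, and even a tenfold or hundredfold boost from pairing tags would barely move diffusion. Fusion to GFP is also more likely to preserve solubility than to drive aggregation at these levels.

Endogenous SOD1 matters slightly more. At roughly 10 μM or above, it greatly outnumbers your fusion, and a day is ample for subunits to mix. Many fluorescent dimers may therefore contain one mouse subunit, weighing about 62 kDa rather than 92 kDa. By the cube-root relation, these would diffuse at about 0.79 and 0.69 times the GFP rate, respectively. That small difference applies to wild type too, and choosing similarly dim cells each day should keep it steady.

You should see an essentially flat time course, with G37R overlapping wild type at 24, 48 and 72 hours. If GFP diffuses at roughly 25 μm²/s, expect about 17–20 μm²/s for both. That corresponds to an apparent mass of around 60–90 kDa, perhaps somewhat higher because the fusions are elongated, with no growing slow component.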